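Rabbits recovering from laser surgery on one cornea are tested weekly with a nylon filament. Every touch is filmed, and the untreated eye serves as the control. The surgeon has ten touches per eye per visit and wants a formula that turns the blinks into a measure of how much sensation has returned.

Each touch offers two occasions to blink: during pressure and just after removal. Of N touches, let A have a blink beginning during contact and L have one only on release. Counting any blink gives 100 × (A + L) / N, which rises despite a falling A whenever L grows by more. A weakened response can therefore look heightened.

Mark contact and lift-off on the video, take 100 × A / N as sensitivity, and report 100 × L / N and the sum alongside. Evidence for such reversals is limited to tear-deficient rats, so check whether L matters in rabbits.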